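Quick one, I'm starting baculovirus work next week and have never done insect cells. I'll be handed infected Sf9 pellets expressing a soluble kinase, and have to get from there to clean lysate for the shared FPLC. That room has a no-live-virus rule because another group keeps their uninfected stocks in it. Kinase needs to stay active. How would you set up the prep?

I'd use detergent lysis, since baculovirus is enveloped and most soluble kinases tolerate nonionic detergent. Freezing, sonication and filtration won't reliably clear it.

1. Agree the treatment and release test with the room's owner and your safety officer first.
2. Outside that room, resuspend at 5 to 10 mL per gram in 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol, 0.5 mM TCEP and 2 mM MgCl2, with Benzonase and EDTA-free protease inhibitors.
3. Add Triton X-100 to 1%, Dounce thoroughly and mix for an hour at 4°C. This needs validating, as cold, concentrated lysates are harder to inactivate.
4. Spin at 30,000 to 40,000 × g for 45 minutes, filter at 0.45 µm into a clean tube and disinfect its exterior.
5. Before transferring anything, remove detergent from an aliquot and test on Sf9 cells for a week, plus a blind passage. Include untreated, mock and virus-spiked controls.

Validate on a small pellet while the rest stay at −80°C, checking kinase activity too. Virus stock is no substitute, since a detergent that kills free virus can leave cell lysates infectious. If virus survives, try adding 0.3% tri-n-butyl phosphate at room temperature and retest.

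If the kinase is tagged, gravity affinity purification in your virus area may spare you the FPLC altogether. It also washes out Triton, which swamps the A280 trace.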